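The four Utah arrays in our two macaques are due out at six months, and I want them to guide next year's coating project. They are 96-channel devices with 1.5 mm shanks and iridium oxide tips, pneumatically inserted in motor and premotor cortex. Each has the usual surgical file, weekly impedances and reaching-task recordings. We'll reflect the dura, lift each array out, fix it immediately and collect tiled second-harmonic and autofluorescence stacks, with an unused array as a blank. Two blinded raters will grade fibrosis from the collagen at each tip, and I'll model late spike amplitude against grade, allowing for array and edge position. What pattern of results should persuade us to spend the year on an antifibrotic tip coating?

Before any pattern can persuade me, I need to know where the collagen ends up when I lift an array. Tissue around a tip could come out attached, stay in the cortex or tear partway. The tips also leave through the pia and any fibrous layer beneath the platform, where they could pick up collagen that was never near a recording site. My grade therefore risks measuring where the tissue parted. I can't say how often that will happen, but a smooth, tapered shank could easily slip out of a well-anchored scar, making a badly encapsulated tip look clean.

Immediate fixation only preserves what came out, and blinded raters could agree perfectly on a misleading remnant. The unused array should handle optical signal from the device, and the edge term covers the obvious mechanical gradient, so neither of those worries me much. Weekly impedances help with timing, but they mix tissue growth with insulation and metal damage and cannot tell me what stayed behind.

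The remaining tissue also holds the competing explanations. Glial scarring gives essentially no second-harmonic signal, and meningeal growth under the platform can lift the tips away from their neurons. A coating aimed at tip collagen might help with neither.

I'll keep the array imaging and, if the explants are terminal, fix and section the cortex and overlying capsule from each site, matching tracks to channels and grading collagen at tip depth. The coating earns its year if collagen on the tip and around its track together predicts lower late amplitude within arrays, in both monkeys, on channels that once recorded well. Collagen mainly beneath the platform would send me toward the meningeal interface instead. If the animals must survive and I can't examine the cortex, the tip grades alone won't decide the project in either direction.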